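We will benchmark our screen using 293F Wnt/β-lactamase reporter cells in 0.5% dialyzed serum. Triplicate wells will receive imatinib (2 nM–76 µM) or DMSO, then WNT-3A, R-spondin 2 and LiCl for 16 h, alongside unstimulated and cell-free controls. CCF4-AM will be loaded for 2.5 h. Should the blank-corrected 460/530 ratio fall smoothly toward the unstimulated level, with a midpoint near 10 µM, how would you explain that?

I start with what this readout was built for: living mammalian cells that load and retain the dye, treated with compounds that neither inhibit β-lactamase nor interfere with its light. These 293F cells fit. Imatinib is not a β-lactam, and it absorbs mainly in the ultraviolet, well below the roughly 405 nm excitation. Erasing the induced signal would need strong enzyme inhibition or substantial colour or fluorescence, and I have little reason to expect either.

Toxicity deserves more thought. Imatinib is normally heavily protein bound, so 0.5% serum leaves more of it free, and tens of micromolar could injure cells. However, the ratio largely cancels cell number, and dead cells lose both colours, tending to give erratic blank-corrected ratios. To explain the whole curve, injury would have to halve reporter production near 10 µM while sparing dye loading. That is possible, but I think it more likely contributes at the highest doses. A preserved green signal and a parallel viability reading would help set the usable range.

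I also wonder whether the potency fits the familiar targets. Imatinib inhibits ABL, KIT and PDGFR in cells at roughly 0.1 to 1 µM, so a midpoint ten or more times higher, with little serum binding, gives me no good reason to credit those kinases specifically.

I would explain the curve as a real, dose-dependent reduction in Wnt-driven reporter expression: less β-catenin/TCF output makes less β-lactamase, more CCF4 stays intact, and emission shifts from blue back to green. Because lithium inhibits GSK3 directly, nearly complete suppression favours action at or downstream of that step, probably through imatinib's weaker secondary activities, although the curve cannot identify the target. It is a reasonable benchmark, with an IC50 near 10 µM under these conditions, provided I exclude any top doses at which dye loading collapses.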